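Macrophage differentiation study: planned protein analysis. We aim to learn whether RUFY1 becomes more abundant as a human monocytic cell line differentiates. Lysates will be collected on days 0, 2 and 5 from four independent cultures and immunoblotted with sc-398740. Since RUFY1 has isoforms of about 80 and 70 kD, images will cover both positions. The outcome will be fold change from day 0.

The choice of sc-398740 determines which signal can enter this analysis. In HeLa lysates, this antibody recognizes the long isoform at about 80 kD, whereas its 70 kD band is non-specific and persists after RUFY1 knockdown. Agreement with the short isoform's size therefore does not identify that band. The antibody's behavior in monocytic cells is untested, so we will assume the same problem applies and omit the lower band, which would qualify only if knockdown removed it in these cells.

Adding the bands together would risk understating an increase, because constant background compresses fold changes toward one. Reporting the lower band separately would risk attributing another protein's behavior to short RUFY1. We will accordingly make no claims about short-isoform or total abundance.

For every lane, we will integrate the 80 kD band, subtract local background, and divide by the α-tubulin signal. Each day 2 and day 5 value will then be divided by the day 0 value from the same culture. The reported endpoint will be "long-isoform RUFY1, fold change from day 0."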